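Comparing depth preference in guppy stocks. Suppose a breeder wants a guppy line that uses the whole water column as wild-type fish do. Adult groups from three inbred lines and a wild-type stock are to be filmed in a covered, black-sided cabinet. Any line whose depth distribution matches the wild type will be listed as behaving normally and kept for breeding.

A quick verdict of "normal" would treat behaviour in the cabinet as behaviour everywhere, and might pass a line that hugs the gravel in an open room. Adult zebrafish show the danger. Enclosure lessens or removes the severe bottom-dwelling of nrxn2 mutants, whereas it brings out surface crowding in nrxn1 mutants. Wild types look alike either way, and so give no warning. Guppies need not share this sensitivity, but it should be checked before one setting is trusted.

Film every stock both in the cabinet and uncovered in the middle of a lit room, keeping the same clear tank and water depth. Begin with about four fresh groups of ten per stock in each setting. After five minutes of settling, record from the side for ten minutes and score the upper, middle and lower thirds.

Using groups as replicates, calculate each line's difference from wild type in each setting, check whether it changes, and report both. List as normal only those lines whose confidence intervals exclude a meaningful difference in both places.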